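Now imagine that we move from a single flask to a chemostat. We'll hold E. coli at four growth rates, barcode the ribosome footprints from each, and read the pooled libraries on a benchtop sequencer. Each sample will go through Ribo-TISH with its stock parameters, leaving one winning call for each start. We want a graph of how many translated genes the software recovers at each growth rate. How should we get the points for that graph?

Think about where a call comes from. Ribosomes protect bits of message, we map those bits, and the software picks start-to-stop intervals that look translated. With this pipeline in E. coli, those intervals are often short pieces inside genes. Count any overlap, and each piece passes for a whole gene, raising sensitivity something like tenfold over a strict score. Matching stops won't rescue you, since every in-frame piece runs to the gene's own stop.

So make length count. One prediction, on the same strand, must cover seventy percent of the gene, and the gene must cover seventy percent of it. For each sample, take the coding regions of the translated genes, run the command on the slide, and divide by the number of those genes:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b predictions.bed | wc -l`

Do it again at one percent and at ninety. Where you see a cliff between one and seventy, look at the genes you lost. Small internal calls tell you it's truncation, while neighbors or overlong calls tell you it's something else. Then plot the seventy percent values.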